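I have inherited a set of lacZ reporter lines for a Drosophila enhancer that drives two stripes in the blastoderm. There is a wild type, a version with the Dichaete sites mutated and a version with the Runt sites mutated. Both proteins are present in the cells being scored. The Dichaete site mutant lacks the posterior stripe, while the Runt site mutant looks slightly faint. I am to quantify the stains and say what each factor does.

I could write down two activators, but I would see these same stains if Runt were a strong repressor held in check through the Dichaete sites. Removing a repressor that is already blocked changes little. So I need a fourth line with both sets mutated, even though one single is already blank. Until then, both roles stay open. Knocking down Dichaete won't help, since either explanation predicts loss.

I'll stain all four lines together, normalize to a co-stained reference and score each stripe separately. Then I'll calculate Runt site mutant minus wild type, and double minus Dichaete site mutant.

If the first is around zero or slightly negative and the second clearly positive, the Dichaete sites counter repression, and might also activate. Two positive differences would mean ordinary repression opposing activation. With no rescue, activation stays plausible, although an untested repressor could be involved.

I should check my mutations for overlapping sites, particularly if a restored stripe is wider. My conclusions will refer to the sequences until I have independent evidence of which proteins act there.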